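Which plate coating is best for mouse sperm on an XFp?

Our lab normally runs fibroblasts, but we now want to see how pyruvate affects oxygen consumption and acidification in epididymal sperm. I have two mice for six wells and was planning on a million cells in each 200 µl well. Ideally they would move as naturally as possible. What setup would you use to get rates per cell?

Skip the coating and load about eight million sperm per well. The XFp measures within a 2 µl pocket, so it sees only 1% of a uniform suspension, and your million would give little signal. Despite the crowding, oxygen returns during mixing and basal rates stay steady for around 50 minutes. Check that rebound in your own strain's raw traces.

When the run ends, resuspend and count each well. Multiply sperm per µl by 2 µl and divide your rates by that number. Your fibroblast habit of using cells per well would underestimate them roughly 100-fold.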